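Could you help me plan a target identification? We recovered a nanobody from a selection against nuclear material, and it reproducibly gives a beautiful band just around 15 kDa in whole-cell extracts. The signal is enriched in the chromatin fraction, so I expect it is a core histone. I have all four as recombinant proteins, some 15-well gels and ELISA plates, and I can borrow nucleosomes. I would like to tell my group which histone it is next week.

Put the natural histone pairs on your very first gel. Nanobodies often recognize folded surfaces, and even your beautiful band could depend on the H2A–H2B heterodimer, probably re-formed where the two overlap on the membrane. Testing only individual histones would then give four blanks and send you looking for the wrong explanation.

1. Fill lane 1 with ladder, lane 2 with extract, and lanes 3–6 with H2A, H3, H2B and H4, an order that guards against partners spilling into each other. Lane 8 gets H2A plus H2B, lane 9 gets H3 plus H4, and lane 10 gets all four. Lanes 13–15 get ladder, extract and all four again. Add sample buffer elsewhere.

2. Mix partners at equal molarity unless you can obtain assembled complexes. Begin with 0.5–1 µg of each histone, matching its single and mixed loads, and adjust against the histone staining of extract that gives your band.

3. Run and transfer exactly as before. Improving the resolution might pull the partners apart.

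4. Stain with Ponceau and cut down lane 13. Probe lanes 1–12 with nanobody, and expose the smaller piece only to detection reagents.

5. Read every mixture against its ingredients. Signal from one histone means it is enough. Signal from a pair whose members are blank means binding needs the partner. Signal solely from all four calls for dropping each in turn.

6. Verify a dependent pair by overlay. Bathe replicate strips of each separately blotted partner in the other histone or in buffer, then wash and probe. Binding should require the added partner.

7. Coat ELISA wells with serial dilutions, from about 10 µg/mL, of individual histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes. Include an unrelated nanobody, and confirm that unreactive subunits are present using ordinary histone antibodies.

Turn to variants, modifications or other proteins if the complexes are negative too. There is little evidence on how common partner dependence is. If you find it, tell your group that binding requires the pair, while leaving open which chains are contacted.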